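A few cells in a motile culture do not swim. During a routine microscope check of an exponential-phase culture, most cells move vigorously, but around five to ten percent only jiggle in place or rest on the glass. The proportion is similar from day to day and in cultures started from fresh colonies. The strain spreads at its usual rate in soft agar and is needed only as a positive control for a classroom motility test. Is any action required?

No action is required. Five to ten percent nonswimmers is normal in a healthy motile culture, and the steady proportion and usual spreading in soft agar show that the strain is fine as a positive control.

At any moment, some cells have not yet built working flagella, have lost them during pipetting, or have stuck to the glass. The jiggling is Brownian motion. Those cells are useful in class, because students can compare vibration in place with true swimming in the same field.

For the lesson, use a fresh culture grown under your usual conditions. If students are making wet mounts, have them pipette gently, focus a little above the glass and look within a few minutes, since swimming can slow as oxygen runs low. For soft agar tubes, a single straight stab beside a nonmotile control gives the clearest comparison.

You would only need to restreak from the stock if most cells stopped swimming or spreading clearly slowed.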